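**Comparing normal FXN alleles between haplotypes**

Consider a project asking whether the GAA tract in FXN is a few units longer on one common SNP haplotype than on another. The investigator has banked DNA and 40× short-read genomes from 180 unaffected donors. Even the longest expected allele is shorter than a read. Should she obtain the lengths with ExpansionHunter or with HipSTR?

Neither program is adequate for this comparison. The tract lies within an Alu element, and at this locus short-read calls can conflict with long-read amplicons in most people carrying a longer normal allele. HipSTR frequently omits that allele altogether. The donor then appears homozygous, and the haplotype comparison is biased. Scarce spanning reads probably contribute.

The genomes should supply only the SNP haplotypes. For lengths, amplify the tract from every donor by long-range PCR, check the products on a gel, purify them and sequence them by nanopore. Around 3,000 reads across the tract per donor is a workable depth, although not an established minimum. Genotype with TRGT and examine the underlying reads, especially when the gel or haplotype suggests a different answer.

High depth leaves systematic error intact. One basecalling model must therefore serve the whole project, and a subset needs independent sizing, such as capillary fragment analysis, before counts are treated as exact. The investigator should choose amplicon sequencing for all 180 donors, including the apparent homozygotes.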